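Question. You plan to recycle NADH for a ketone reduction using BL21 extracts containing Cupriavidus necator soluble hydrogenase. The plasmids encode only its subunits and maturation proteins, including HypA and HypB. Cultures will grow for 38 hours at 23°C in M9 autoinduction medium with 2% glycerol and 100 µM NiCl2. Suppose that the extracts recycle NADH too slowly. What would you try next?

Model answer. The recipe supplies a cofactor metal at one untested concentration. Since optima vary between expression systems, poor activity cannot by itself tell us whether to add more or less.

Raising the nickel is tempting, but would probably waste a run. With HypA and HypB present, this enzyme can be satisfied by 1 µM, and 25–100 µM gives no gain or a loss. Higher doses offer partial rescue when those proteins are missing.

Laboratories differ for unknown reasons, however, and IPTG-induced regulatory hydrogenase can improve up to 100 µM. I would therefore test 0, 0.3, 1, 5, 25, 100 and 500 µM in triplicate, measuring growth and specific activity, and keep the lowest dose giving full activity. If that were still inadequate, I would co-express the permease HoxN1, which can double or triple activity, and titrate again, expecting about 1 µM to suffice.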